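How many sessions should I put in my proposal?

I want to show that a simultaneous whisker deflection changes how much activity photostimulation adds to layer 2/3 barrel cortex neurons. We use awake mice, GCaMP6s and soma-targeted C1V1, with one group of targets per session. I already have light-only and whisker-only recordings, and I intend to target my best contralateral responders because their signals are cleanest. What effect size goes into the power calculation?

Each combined response arises from the light, the cell's own sensory drive and the inhibition that touch recruits. In well-driven contralateral cells, the result is about the light response P plus the sensory response S. Your favourite targets therefore have an expected effect near zero, and assuming that inhibition lowers every cell would leave you badly underpowered.

Add untuned and ipsilateral-preferring targets, classified on separate trials, and power the test on them. Their shortfall, D = P + S − C, where C is the combined response, should be around 0.1 ΔF/F. Analyse the driven cells separately so that they do not dilute it.

For 80% power at a two-sided 5% level, use n ≈ 7.85 × (SD/D)² + 2. Assuming an SD of 0.1 across target groups gives about 10 groups for D = 0.1, or 34 for D = 0.05. Allow more when sessions share a mouse.

These inputs rest on little evidence, so update them from a pilot with interleaved light, whisker, combined and blank trials.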